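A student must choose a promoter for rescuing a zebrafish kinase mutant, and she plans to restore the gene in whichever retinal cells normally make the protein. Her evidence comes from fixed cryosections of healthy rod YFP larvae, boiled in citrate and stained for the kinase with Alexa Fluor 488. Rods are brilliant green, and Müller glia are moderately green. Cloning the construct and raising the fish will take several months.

**What would most people try first?** They would choose a rod promoter, assuming that boiling had destroyed the reporter.

**Why could that waste months?** YFP can withstand heat that quenches GFP, and borohydride too, so these rods might contain no kinase at all. The glial signal may be genuine if the antibody is specific.

**What should precede cloning?** She should detect the kinase in far-red and require rod labelling that disappears without primary in this line. Findings on quenching conflict between laboratories, so she should check unstained, boiled sections at her staining exposure, trusting green only if they match treated non-transgenic siblings.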